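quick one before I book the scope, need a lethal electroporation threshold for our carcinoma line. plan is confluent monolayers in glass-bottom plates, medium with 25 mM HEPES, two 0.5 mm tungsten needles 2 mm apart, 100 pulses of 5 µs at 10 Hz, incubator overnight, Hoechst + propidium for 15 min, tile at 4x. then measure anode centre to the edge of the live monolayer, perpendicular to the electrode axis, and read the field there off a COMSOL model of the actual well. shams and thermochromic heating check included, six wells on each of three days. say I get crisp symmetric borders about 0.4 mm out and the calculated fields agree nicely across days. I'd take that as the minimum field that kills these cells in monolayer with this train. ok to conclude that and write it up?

Picture the border we are measuring: it sits 0.4 mm from the anode centre, only 0.15 mm beyond the needle surface. To turn that position into a lethal field, we need the field to have caused the death and the border to have stayed put until imaging.

Heating is covered reasonably by the thermochromic check, and shams reveal needle damage. Anodic acid and tungsten products could contribute so close in, but total pulse time is only 0.5 ms and the medium is buffered, so they are less likely to set the border. Waiting overnight lets reversibly porated cells reseal before propidium arrives, and measuring the live edge means detached dead cells are not missed.

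However, that wait also gives us a wound-healing assay. We have made a small hole in a confluent carcinoma monolayer and left the survivors in warm medium, where they can spread and migrate inward. At a rough 5 to 20 µm per hour for sixteen hours, the edge could advance about 0.1 to 0.3 mm, though some labs see this overnight shrinkage and others do not. Hoechst and propidium cannot distinguish cells that survived at a position from cells that moved there.

Near the needle, the field falls roughly inversely with distance. If killing reached 0.6 mm and the edge crept back to 0.4 mm, we would overestimate the threshold by roughly half. Migration can be even and reproducible, so crisp symmetric borders and agreement across days do not exclude it. Nor do clean shams, whose needle marks could simply have healed.

I wouldn't write this up as the minimum lethal field yet. I'm fairly sure inward movement is a material risk, although its size depends on your line. We should add one check, following the same wells from about two hours after pulsing, when most reversible pores have closed, through to the overnight endpoint with live/dead imaging. We can then read the field at the furthest extent of death, keeping your value if the edge has not advanced.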